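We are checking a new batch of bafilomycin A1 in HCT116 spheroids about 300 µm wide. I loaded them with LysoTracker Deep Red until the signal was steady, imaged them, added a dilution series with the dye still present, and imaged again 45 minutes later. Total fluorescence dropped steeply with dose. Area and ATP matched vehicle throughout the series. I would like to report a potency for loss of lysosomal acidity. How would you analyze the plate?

You can analyze this as an ordinary acidification assay.

Total Deep Red fluorescence becomes mainly a viability readout when spheroids spend days in a drug that changes their growth or survival. The dye occupies the living outer layers, so less viable tissue means less signal, and the curve follows ATP downward.

Your exposure lasted only 45 minutes, which is too short for differences in growth to develop. The unchanged area and ATP confirm that the wells hold comparable amounts of living tissue. Bafilomycin inhibits the proton pump that acidifies lysosomes, so reduced dye retention is the straightforward explanation.

Subtract background and divide each spheroid's final total by its own starting total. Divide that ratio by the average vehicle ratio to correct for bleaching and drift. Fit a four-parameter logistic curve against log concentration, and report the midpoint with its confidence interval.

Call it an apparent IC50 for loss of acidic-compartment staining at 45 minutes, because drug penetration affects the value and LysoTracker does not give a calibrated pH.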